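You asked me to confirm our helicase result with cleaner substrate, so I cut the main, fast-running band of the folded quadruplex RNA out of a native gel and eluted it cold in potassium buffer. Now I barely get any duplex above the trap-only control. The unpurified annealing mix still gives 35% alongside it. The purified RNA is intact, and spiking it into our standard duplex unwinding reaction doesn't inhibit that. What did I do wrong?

Probably nothing. Your controls argue against degradation and gel-derived inhibitors, so my best bet is that purification removed what the helicase was acting on. The fast band should be the compact monomer, while the annealing mix can also contain multimers and less stable folds. These give the same duplex, so they could supply all of the 35% while the monomer stays folded.

To check, run both preparations on a native gel with potassium. Do the slower species add up to at least a third of the lane in the mix? In your earlier images, measure monomer, duplex and slower bands as fractions of the whole lane over time. Monomer unfolding is 1 − m(t)/m(0), where m is the monomer fraction, and should be compared with trap alone. If m stays flat while the slower bands shrink, they supplied the duplex. Then elute those the same way and assay them at matched concentration. Also reanneal some purified RNA at the original concentration. If slower bands and activity return together, you have your explanation.

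The monomer may truly resist the enzyme, or it may open and refold before the trap catches it. Try titrating enzyme and raising the trap five- to tenfold, each with a trap-only control. Heat one sample with trap and cool it slowly to confirm that it can form duplex. If the enzyme still does nothing, lower the potassium or use a weaker quadruplex to see whether stability is the limit.

Please keep both preparations and the gel images. We should hold off claiming that the helicase unfolds the monomer, and finding that out is exactly why this experiment was worth doing.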